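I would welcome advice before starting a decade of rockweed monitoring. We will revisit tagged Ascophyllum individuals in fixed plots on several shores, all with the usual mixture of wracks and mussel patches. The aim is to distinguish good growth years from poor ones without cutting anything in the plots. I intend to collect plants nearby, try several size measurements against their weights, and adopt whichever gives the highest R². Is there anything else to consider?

Your rule will probably select length times maximum circumference squared, which could fail after the first big mussel settlement. Shells lodged among the shoots add girth, creating false good years. Their byssus threads also tie the canopy together, so clearing it causes real losses.

I would plan it this way.

1. Adopt length and basal circumference, taken around all shoots 2–3 cm above the holdfast, despite the lower R². Train everyone to use the same height and tension, note fouling, and leave tangles undisturbed.
2. Omit girth for plants of 2–10 cm, and merely tally anything shorter.
3. Calibrate on about 200 outside plants, measured before cutting and cleaned before weighing. Regress ln(weight) on ln(length × basal circumference), using ln(length) for the small class. Compare slopes among shores before pooling.
4. Sum bias-corrected, back-transformed weights per square metre, and judge years by those totals.

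The warning comes from field observation, without measured effect sizes. You can gauge it locally by comparing the girths of expendable plants with and without their mussels.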